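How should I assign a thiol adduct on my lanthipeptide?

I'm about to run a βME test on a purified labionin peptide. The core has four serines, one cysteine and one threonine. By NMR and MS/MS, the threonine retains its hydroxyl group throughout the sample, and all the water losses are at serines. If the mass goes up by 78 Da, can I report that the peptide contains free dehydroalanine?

Yes. That reading becomes unsafe when a peptide could contain free dehydrobutyrine. In at least one scaffold, dehydrobutyrine inside a labionin ring adds βME even though a linear control doesn't, so such peptides need iodoacetamide testing and ring identification before the adduct is interpreted.

Your only threonine still has its hydroxyl group, however, so there is no dehydrobutyrine to react. Run the assay as planned, compare the spectrum with that of untreated peptide, and report a +78.01 Da adduct as evidence of free dehydroalanine.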